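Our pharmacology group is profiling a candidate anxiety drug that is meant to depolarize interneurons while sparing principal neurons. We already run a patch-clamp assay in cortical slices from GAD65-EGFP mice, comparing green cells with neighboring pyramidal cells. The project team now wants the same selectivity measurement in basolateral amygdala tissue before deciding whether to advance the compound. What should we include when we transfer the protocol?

Add an identity check for every recording. In your new tissue, roughly a third of green cells may be principal neurons, so a truly selective drug could look weak or inconsistent. Include biocytin in the pipette and group responses by anatomy, regardless of color. Interneurons have few spines and VGAT-positive boutons, while principal neurons are densely spiny and stain for CaMKII. Keep uncertain cells apart. Since that proportion is not firmly established, measure the CaMKII-positive fraction p of green cells in several mice, then patch at least N/(1 − p) green cells for N interneurons.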